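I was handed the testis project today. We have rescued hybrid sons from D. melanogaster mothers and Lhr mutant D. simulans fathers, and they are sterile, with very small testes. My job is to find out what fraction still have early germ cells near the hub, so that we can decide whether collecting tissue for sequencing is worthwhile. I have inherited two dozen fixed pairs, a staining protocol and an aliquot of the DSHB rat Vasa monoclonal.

I need to ask whose Vasa these cells make. My aliquot sees the melanogaster protein but is blind to the simulans one. In hybrid ovaries, only simulans Vasa has been detectable from germarium through stage 3, so populated tips can appear vacant. I don't know whether testes share that delay, so I must check.

I'll find an antibody that labels early germ cells in testes of both species, co-stain the hybrids with it and the monoclonal, and count from the cross-reactive channel. Any tip positive only in that channel is one I would have wrongly written off.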